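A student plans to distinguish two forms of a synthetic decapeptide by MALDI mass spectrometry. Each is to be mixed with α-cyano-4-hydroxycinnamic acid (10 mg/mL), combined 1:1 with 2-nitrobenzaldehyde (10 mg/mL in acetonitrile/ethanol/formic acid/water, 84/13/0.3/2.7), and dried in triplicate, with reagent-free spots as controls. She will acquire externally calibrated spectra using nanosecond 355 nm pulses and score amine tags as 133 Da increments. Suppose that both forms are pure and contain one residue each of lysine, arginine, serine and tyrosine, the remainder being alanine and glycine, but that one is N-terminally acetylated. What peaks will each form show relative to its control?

At 355 nm, 2-nitrobenzaldehyde rearranges to 2-nitrosobenzoic acid, which can condense with a primary amine, adding 151 Da and losing water for a net gain of 133 Da. This peptide-tagging method relies on accessible amines, close contact with the reagent and adequate ionization. Both decapeptides meet those requirements: they are too short to bury a site, and arginine supports ionization even after tagging. The unmodified form has two primary amines, at the N-terminus and on lysine, whereas the acetylated form retains only the lysine amine.

Attachment to other groups would inflate these counts, but it would have to give the acetylated form a substantial second tag to confuse the comparison. The arginine guanidinium is protonated and poorly nucleophilic, amides are unreactive, and serine and tyrosine hydroxyls do not undergo the same nitroso condensation. Any such products should be minor, and a noncovalent reagent adduct would appear at +151 Da.

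Incomplete tagging is more likely, given the brief irradiation. It will leave a ladder of peaks, so the highest clear step, rather than the tallest peak, gives the amine count. Only very low conversion would hide the second step.

Relative to its control peak at M, the unmodified peptide should therefore show residual M, M+133 and M+266, with the last probably weaker. The acetylated control will lie at M+42, and its treated spots should show that peak plus a single 133 Da increment at M+175, with no appreciable second tag.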